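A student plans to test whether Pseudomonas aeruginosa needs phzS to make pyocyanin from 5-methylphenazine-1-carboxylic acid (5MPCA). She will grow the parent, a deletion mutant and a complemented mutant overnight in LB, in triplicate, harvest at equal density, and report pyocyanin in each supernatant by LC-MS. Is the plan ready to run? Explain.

Model answer: Poor growth could mimic lost production, but harvesting at equal density covers that. The design also interrupts a pathway, which misleads when the intermediate is presumed to build up.

Indeed, phzS mutants can yield almost no 5MPCA, for unknown reasons. Labs' results vary, so someone wanting that compound should check, and could use E. coli expressing phzA-G, phzM and late-frameshifted phzS, grown at 30 °C under selection, adding 5 mM dithiothreitol to increase the filtrate's activity.

This student, however, reports only pyocyanin. Whether its precursor accumulates or vanishes cannot change whether making pyocyanin requires the gene. She should proceed unchanged, and conclude that it does if pyocyanin disappears with the deletion and returns with complementation.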